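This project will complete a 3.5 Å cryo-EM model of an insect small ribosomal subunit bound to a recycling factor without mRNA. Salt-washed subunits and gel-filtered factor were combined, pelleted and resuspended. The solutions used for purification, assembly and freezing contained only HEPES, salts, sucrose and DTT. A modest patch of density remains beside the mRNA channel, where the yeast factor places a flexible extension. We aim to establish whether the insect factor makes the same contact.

The usual approach is to assign such a patch from the homologous structure and the final buffer, which can overlook a reagent supplied earlier at high concentration. In particular, a nucleotide used during assembly may stay in an empty RNA channel after pelleting and be mistaken for protein. Our channel is empty, but no nucleotide was supplied at any stage. There is none to carry over, so we will proceed with the homolog as our guide.

We will first align the insect and yeast factors to confirm that the extension itself is conserved. We will then superpose the structures on the surrounding ribosomal RNA and check whether the patch has the expected size, shape and path toward the factor's core. Supported residues will be built, refined against one half-map and evaluated against the other, with side chains included only where visible.

If the extension fits, we will report a shared contact. Any portion too weak to trace will remain unmodeled. No nucleotide fitting or omission experiment is planned.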